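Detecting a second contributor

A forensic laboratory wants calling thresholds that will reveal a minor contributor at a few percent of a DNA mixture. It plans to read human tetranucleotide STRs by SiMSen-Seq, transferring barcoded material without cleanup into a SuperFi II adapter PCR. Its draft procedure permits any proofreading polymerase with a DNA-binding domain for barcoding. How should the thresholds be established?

Fix the barcoding enzyme and buffer first, because minor alleles one repeat below major alleles must be distinguished from stutter. Shared enzyme features do not ensure equal slippage. Here, SuperFi II barcoding produces about double the stutter of Phusion Hot Start II, each in its own buffer, and consensus preserves that ratio on average. Thresholds set with Phusion could therefore admit SuperFi II artefacts as alleles. Start with the complete Phusion system, measure stutter and STR yield on known single-source DNA, and set each locus's threshold above its observed stutter range. Remeasure before accepting any substitute.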